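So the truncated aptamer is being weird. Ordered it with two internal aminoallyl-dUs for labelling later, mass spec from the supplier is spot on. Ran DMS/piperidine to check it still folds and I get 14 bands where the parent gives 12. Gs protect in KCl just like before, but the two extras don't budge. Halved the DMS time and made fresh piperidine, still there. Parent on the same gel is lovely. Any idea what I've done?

Probably nothing. Unlike T, aminoallyl-dU gives a cleavage band with DMS/piperidine, so 12 Gs plus two aminoallyl-dUs would make your 14. That applies to enzymatically made DNA and probably to a synthetic oligo too, but confirm it by position. The mass spec only describes the oligo before that chemistry. Since the Gs protect as before, the aptamer very likely still folds.

First, count along your existing gel from the labelled end to see whether the extras fall at the two substituted positions, remembering that the amines can shift fragments slightly relative to the parent. Then run the truncated oligo untreated, with piperidine alone, and with DMS plus piperidine, alongside its own formic acid ladder. Expect that ladder to show A, G and both aminoallyl-dUs, and count them all or your numbering will slip. If piperidine alone produces the extras, those sites are simply labile to the cleavage step, but a clean lane there doesn't rule out the modified bases. Either way, mark bands at those positions as aminoallyl-dU and leave them out of the protection analysis, where they would pass for exposed Gs.

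If they map elsewhere and are present untreated, you have shorter contaminants or nicked material, which denaturing PAGE purification should remove. If they map to As and need DMS, truncation may have changed the local structure, although I think that's much less likely.

For a clean figure, the surest route is to order the same truncation with ordinary T at both positions, which should lack both extras and also separates the effect of truncation from that of modification. With the material you have, labelling the two bands is enough. Piperidine at 70 °C for 20 minutes is an option, but may just weaken the G bands too. You could also cap a small aliquot with about 10 mM fresh sulfo-NHS acetate in 0.1 M bicarbonate, pH 8.3, for an hour, then desalt and refold. That tests whether the free amines are responsible, though it may not remove the bands.

Keep your labelling stock uncapped and away from Tris, which competes for NHS esters. Once the labels are on, check binding again, since they are more likely to disturb the aptamer than the small linkers are.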